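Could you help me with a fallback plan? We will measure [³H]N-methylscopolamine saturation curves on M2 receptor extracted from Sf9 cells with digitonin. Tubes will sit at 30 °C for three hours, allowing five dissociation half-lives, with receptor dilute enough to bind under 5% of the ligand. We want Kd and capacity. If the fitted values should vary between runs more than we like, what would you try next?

Most people would suspect ligand depletion, but with under 5% bound you can leave that aside. I would look at how you chose the stopping time, which uses the speed of one step to vouch for the whole system. If a second, slower change follows that step, the signal goes on moving after the calculation says it has finished. Each result then depends on when it was read, and even results that agree can all be wrong.

Your fast step is ligand exchange, and the slow one appears to be a shift of sites toward lower affinity. At three hours you would still have more bound than at equilibrium, so affinity, capacity or both would come out too high. The tempting next move, shortening the incubation to spare the receptor, would increase that error.

In this preparation at 30 °C, binding peaks at about 20 minutes, falls markedly, and then holds steady from 9 to 21 hours. Dissociation can look single-exponential despite all this. So try about 15 hours, and preferably do so from the outset. Confirm the choice by following specific binding below, near and above the expected Kd of roughly 10 nM, sampling densely in the first hour and then at 3, 6, 9, 15 and 21 hours. Continuing loss would suggest inactivation, whereas a stable, nonzero level favors redistribution. Run your saturation curves at a time when all three traces are level.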